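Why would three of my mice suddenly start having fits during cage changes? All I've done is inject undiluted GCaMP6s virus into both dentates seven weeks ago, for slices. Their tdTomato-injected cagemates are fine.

The GCaMP6s is the likeliest cause. Strong viral expression in dentate granule cells can produce seizures, typically six to eight weeks after injection, and an undiluted bilateral injection fits well. These cells gate excitation entering the hippocampus, and the indicator makes them more excitable, possibly by buffering calcium. The cage change is just the trigger.

Call your vet today, because these seizures can worsen and be fatal. Pause further injections, handle the mice gently, and video and time any episodes. A fit approaching five minutes, repeated fits or poor recovery is an emergency. Agree on endpoints and monitor every mouse given that virus.

There are three explanations worth separating:

1. GCaMP overexpression is well in front. Look for very bright granule cells with filled nuclei, and stain for NeuN, GFAP and Iba1 to assess neuron loss and gliosis, though normal histology won't exclude it. The fix is a different indicator, less virus and less time.
2. The vector dose or a contaminated prep could be responsible. Healthy tdTomato mice only argue against this if serotype, promoter and titer were comparable, so check those records first. If they differ, run a matched control and try a fresh lot.
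3. Injection damage is less likely, given that the controls had surgery too. Look for a cavity or old bleeding along the track, and if present, use a fine glass pipette at about 50 nL/min.

Next time, I'd use GCaMP6f, which misses more small events but appears much less likely to cause seizures. Avoid jGCaMP8s, which may be worse than GCaMP6s. Pilot 1:5, 1:10 and 1:20 dilutions, plus 1:50 if you must keep GCaMP6s, aiming for around 1e12 vg/mL or less. Inject 100 to 200 nL on one side and cut slices at two to three weeks, using the lowest dose that gives a workable signal. If you need a longer wait, try a weaker promoter or a transgenic line, but check pilots with weekly video EEG, since neither is automatically safe. Or use a dye such as Cal-520 if you don't need genetic targeting.

Don't treat slices from this cohort as normal tissue, even if the fits subside or you haven't seen a mouse seize, since epilepsy changes excitability and wiring. If any are euthanized, fix the brains alongside a tdTomato cagemate for comparison.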